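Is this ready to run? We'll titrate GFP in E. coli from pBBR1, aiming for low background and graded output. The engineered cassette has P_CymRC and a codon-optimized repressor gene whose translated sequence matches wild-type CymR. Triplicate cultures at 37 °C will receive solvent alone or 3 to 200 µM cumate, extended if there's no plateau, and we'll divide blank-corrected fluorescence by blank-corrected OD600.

An engineered switch in an experiment that needs a low baseline makes me check its ancestry, because regulators altered for sensitivity can repress less effectively. That requires a changed protein, however. In the evolved cumate repressor, CymR^AM, the changes are S110G and A171V, which increase uninduced expression and narrow the graded range on pBBR1.

Your gene translates to the wild-type sequence, so it already encodes Ser110 and Ala171, and neither substitution is there to cause trouble. Together with P_CymRC and the codon-optimized gene, those residues give the tightest circuit tested on this backbone. Go ahead with the plasmid and doses as planned, and read basal output, maximum output and the width of the graded range separately.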